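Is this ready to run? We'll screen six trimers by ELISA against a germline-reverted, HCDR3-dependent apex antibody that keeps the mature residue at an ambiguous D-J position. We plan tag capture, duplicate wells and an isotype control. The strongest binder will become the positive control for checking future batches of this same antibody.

Best answer: A reconstruction that keeps part of the finished product can be a misleading representative, because independently formed examples may lack that part. In a vaccine screen, a mature junction residue may exaggerate how well people's precursors would bind. There you would search unexposed repertoires with that position as a wildcard and use the commonest residue.

That error requires the antibody to stand in for other receptors, however, and yours only has to represent later batches of itself. The residue may well strengthen binding, but every batch will contain it. Run the ELISA as planned, keep the sequence, and pick the trimer with the strongest reproducible signal above the isotype control.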